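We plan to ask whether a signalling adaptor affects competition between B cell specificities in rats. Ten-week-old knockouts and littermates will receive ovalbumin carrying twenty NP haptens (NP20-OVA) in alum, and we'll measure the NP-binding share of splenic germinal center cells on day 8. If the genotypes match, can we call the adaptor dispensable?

You would be judging a process intact from its response to one very strong stimulus. When an output is pressed against its upper limit, the controls behind it can change considerably without moving it. Platelets on coated glass keep their normal shape with their pulling force halved, probably because building that shape takes little motor activity.

Your strong stimulus is the densely packed hapten, and your output is NP's share. If losing the adaptor helps the leading specificity, a share already near its maximum can't show it, and you would dismiss a working regulator. In mice, about 17 or more NP per OVA makes NP so dominant that a competition phenotype can vanish. In rats that is a suspicion, but enough to make a match inconclusive.

Pilot lighter conjugates in wild-type rats, starting near 3 and 9 NP per OVA, and stain with both NP-PE and an OVA tetramer. Keep one conjugate that favors OVA and one that favors NP, with both populations measurable in each. Then compare genotypes under both, dividing the normally dominant frequency by the subdominant one for every rat. If the adaptor restrains dominance, knockouts should lean further toward OVA with the first and further toward NP with the second.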